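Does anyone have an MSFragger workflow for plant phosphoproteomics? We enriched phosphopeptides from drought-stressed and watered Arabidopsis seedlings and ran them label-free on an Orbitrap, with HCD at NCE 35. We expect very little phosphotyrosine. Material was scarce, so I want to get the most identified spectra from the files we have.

Your collision energy matters more than your species. At NCE 35, phosphoserine and phosphothreonine usually lose their phosphate, so the most useful change is to take phosphorylation out of the variable modifications and represent it purely by labile mass offsets.

You may be tempted to keep both. However, the variable modification looks for phosphate-bearing fragments that are now scarce. Its many positional forms may also push up the score cutoff, though that explanation is untested. For unlabeled samples, expect offsets alone to identify about a third more spectra than a conventional search and about 15% more than a hybrid. The edge over hybrid is only a few percent with TMT and fades around NCE 25.

1. Untick variable phosphorylation.
2. Switch on labile mode and enter 0, 79.96633, 159.93266 and 239.89899, restricted to S, T and Y. The last two cover doubly and triply phosphorylated peptides without any variable phosphate.
3. Switch on delta mass localization. Set the fragment remainder to −18.01056, which is the phosphate modification minus the departing phosphoric acid.
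4. Leave the diagnostic ion and peptide remainder fields blank.
5. Leave neutral loss removal enabled, because ordinary dehydration produces the same shift.
6. Have mass shifts reported as variable modifications, then validate with Percolator and filter at 1% FDR.
7. Run PTMProphet in lability mode, as the search cannot position several sites. Exclude the phosphoric acid neutral loss there so that water losses do not misplace them.

The chemistry should transfer to plants, but those rough margins rest on limited human data. You can check by searching a few files with variable-to-offset splits of 3:0, 2:1, 1:2 and 0:3 at the same FDR. Compare unique peptides and confident sites as well, and look through some new matches for convincing backbone and remainder ions.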